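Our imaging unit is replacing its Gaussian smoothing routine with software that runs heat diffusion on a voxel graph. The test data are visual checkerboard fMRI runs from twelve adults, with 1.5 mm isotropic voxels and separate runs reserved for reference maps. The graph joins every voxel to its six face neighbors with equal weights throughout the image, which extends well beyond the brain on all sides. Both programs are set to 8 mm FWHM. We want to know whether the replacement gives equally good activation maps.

The fair way to compare these programs follows from how they combine measurements. Each voxel records signal plus noise, and smoothing replaces it with a weighted mean. With weights w summing to one, independent noise has its variance multiplied by Σw². The filter thus effectively averages N = 1/Σw² voxels.

For a well-sampled Gaussian spreading in d dimensions on voxels of side h, this becomes approximately

N = (1.5 × FWHM/h)^d.

Equal widths give unequal averaging when a mask or cuts at cortical surfaces remove neighbors, pushing d from three toward two. In that situation, a narrower Gaussian matched on noise reduction is needed before anatomy can be credited.

Here, however, every voxel in the brain keeps all six neighbors, and the image edges are distant. Heat spreads freely in three dimensions, and free diffusion for time t with diffusivity D produces a Gaussian with variance 2Dt along each axis. The kernel is over five voxels wide, so the discrete grid changes this only slightly. Both programs have N near (1.5 × 8/1.5)³, or about 500. Matching FWHM already matches the averaging, and the ordinary comparison is valid.

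1. Smooth an image containing one bright central voxel with each program, and confirm a width close to 8 mm along each axis.
2. Process the same test runs with both, keeping resampling, the statistical model and thresholds identical.
3. Calculate Dice, correlation and absolute error against the reserved references.
4. Examine the paired differences across participants, with confidence intervals, against tolerances chosen beforehand.

Expect nearly identical maps, and adopt the replacement if the differences fall within those tolerances. No additional noise-matched Gaussian is needed. A large discrepancy would be a reason to inspect the settings, such as whether one program reads widths in voxels and the other in millimeters.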